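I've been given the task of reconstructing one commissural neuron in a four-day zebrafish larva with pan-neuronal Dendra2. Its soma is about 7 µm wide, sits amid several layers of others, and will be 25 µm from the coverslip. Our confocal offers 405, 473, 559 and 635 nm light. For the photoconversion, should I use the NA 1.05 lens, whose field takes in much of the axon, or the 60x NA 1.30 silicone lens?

The wide field is attractive, but I need selectivity in the direction that the light travels. Light-driven marking occupies a volume, and whenever that volume is taller than the target, whatever sensitive material adjoins it gets marked too. A single activating beam is especially prone to this, as it works throughout its cone.

For me, the adjoining material is other neurons. At 405 nm the zone is around 12 µm tall even with the better lens, so I could end up reconstructing branches that belong to a neighbour.

I need both primed conversion and the 60x lens. Using blue and red light together narrows the zone, probably because conversion requires both, and with high NA it does so without beam-separating optics. I can expect roughly 4–8 µm at NA 1.30, but about 12 µm at NA 1.05, which is larger than my soma. These are gel figures, so I'll verify the result in side view.

My settings will be 4 µW of 473 nm and 2 mW of 635 nm at the sample, on simultaneously. I'll scan a 4 µm circle at 2 µs per pixel, since slower scanning thickens the zone, for up to a minute. After 2–4 hours of filling, I can switch to the wider lens to image the axon.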